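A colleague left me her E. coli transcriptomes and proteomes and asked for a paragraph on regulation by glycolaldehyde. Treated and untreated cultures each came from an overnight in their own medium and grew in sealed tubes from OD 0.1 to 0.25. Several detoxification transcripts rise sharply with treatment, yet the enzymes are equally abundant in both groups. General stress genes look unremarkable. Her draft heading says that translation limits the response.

I cannot keep that heading yet. After only 1.3 doublings, 40% of the biomass is inoculum. Her untreated overnight may have induced these enzymes with its own aldehydes, even overtaking a treated overnight that had cleared the additive. Inherited control protein would then hide induction, despite matched media and ordinary stress genes.

I will request enzyme measurements from each overnight and another harvest after roughly eight exponential doublings under continued treatment. Until then, I will describe RNA induction without a detectable protein difference, state the doublings, and call carryover plausible but untested.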